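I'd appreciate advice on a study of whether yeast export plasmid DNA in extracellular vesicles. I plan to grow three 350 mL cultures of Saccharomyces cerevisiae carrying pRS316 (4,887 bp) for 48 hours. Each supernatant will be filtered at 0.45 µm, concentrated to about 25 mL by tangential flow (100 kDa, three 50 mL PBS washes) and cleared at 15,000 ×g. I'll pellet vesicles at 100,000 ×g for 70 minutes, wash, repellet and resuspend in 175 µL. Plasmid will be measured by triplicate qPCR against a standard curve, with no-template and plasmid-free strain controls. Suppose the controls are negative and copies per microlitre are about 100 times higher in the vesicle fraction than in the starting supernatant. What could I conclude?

A 100-fold rise with clean controls looks like plasmid travelling with vesicles. However, going from 350 mL to 175 µL reduces the volume 2,000-fold, so you have recovered only about 5% of the starting plasmid.

Could that much arrive without vesicles? Some cells will lyse over 48 hours, and pRS316, at about 3 MDa, is largely retained by a 100 kDa membrane despite washing. Naked plasmid sediments inefficiently, but very roughly a tenth could pellet per spin, leaving around 1% after two. Plasmid released as chromatin or caught in aggregates would pellet more readily, putting 5% within reach. Neither negative control tests this route.

You could therefore conclude that extracellular plasmid sequence is recovered in the pellet, but not that vesicles carry or export it. Spike purified plasmid into plasmid-free supernatant and process it identically to measure carryover. Then treat your vesicle fraction with DNase, with and without detergent. Plasmid that survives DNase alone but disappears when membranes are dissolved would support enclosure.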